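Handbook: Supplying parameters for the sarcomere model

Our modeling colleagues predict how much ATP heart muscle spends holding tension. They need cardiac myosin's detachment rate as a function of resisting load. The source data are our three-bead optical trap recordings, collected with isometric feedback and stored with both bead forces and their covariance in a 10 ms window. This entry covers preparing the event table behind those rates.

Usually, each return to unbound covariance ends an event. Under feedback, however, covariance can spike that high while myosin holds on, inflating detachment rates and predicted ATP use.

1. List candidates without filtering, because short ones may be fragments.
2. Join neighbors when their gap is under 20 ms (two windows) and force on the steered motor bead never regains baseline. Timing alone would also join real rebindings.
3. Only then drop events under 20 ms and measure, so that lifetimes and baselines belong to whole attachments.
4. Inspect events near zero load, where force cannot decide.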